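A pharmacologist would naturally expect a second substrate outside a cell to hasten export of a drug through the transporter OCT1. Yet export can slow down. Possibly the newcomer enters, builds up and occupies the transporter's inner face, which the drug needs in order to leave.

A chemist meets something similar when joining a thiourea to a secondary amine. The base added to help, tetramethylpiperidine, is also a secondary amine, and captures the reactive intermediate for itself. In both cases, an intended helper can turn out to be a rival. Now try this one.

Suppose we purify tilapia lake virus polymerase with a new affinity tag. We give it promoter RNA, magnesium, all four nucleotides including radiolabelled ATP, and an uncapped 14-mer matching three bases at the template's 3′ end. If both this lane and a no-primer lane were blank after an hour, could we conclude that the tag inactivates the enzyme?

Ask whether two of those ingredients need the same spot, because the loser will look inactive. The enzyme holds template base 2 in its incoming nucleotide site, called +1, and hides base 3 in a pocket. Our primer fits badly. CTP, which pairs with base 2, probably excludes it, much as the chemist's base takes the intermediate. And this enzyme makes no detectable unprimed RNA anyway. We might blame a harmless tag.

The chemist can swap bases, but we need CTP, so we change the primer. One that pairs past +1 can work weakly without CTP and fail with it. Let the template's seating, rather than duplex stability, set the overlap: use two matches. Also run a dinucleotide complementary to bases 1 and 2. Product with either would show that the tagged enzyme is active.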